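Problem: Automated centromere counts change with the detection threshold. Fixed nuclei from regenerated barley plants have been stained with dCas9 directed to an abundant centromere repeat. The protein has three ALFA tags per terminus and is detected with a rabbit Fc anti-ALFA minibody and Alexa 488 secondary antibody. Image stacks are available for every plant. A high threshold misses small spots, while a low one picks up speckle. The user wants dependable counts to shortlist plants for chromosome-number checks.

Brighten the foci before tuning the software further, because no threshold can cleanly separate spots that overlap with noise. The main remedy is to double the tags to six per terminus, which should roughly double the signal. With this detection, brightness grows almost proportionally between three and twelve tags in total. Twelve per terminus gives weaker labelling and more background, and short linkers alone make no measurable difference.

1. Build the protein in this order from the N terminus: six ALFA tags, dCas9, six ALFA tags and a histidine tag. Separate the ALFA copies with five-residue glycine-serine linkers to match the established design.
2. Assemble old and new proteins at equal concentration with guide containing Atto550-labelled tracrRNA. Include a no-guide control.
3. Bind the complexes to fixed nuclei without denaturing the DNA, then wash, post-fix and block as for ordinary CRISPR-FISH.
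4. Apply minibody at 1:500 in 1% BSA/PBS for one hour at 37°C in a humid chamber. Wash three times for five minutes in PBS.
5. Apply Alexa 488 anti-rabbit antibody at 1:100 for one hour at 37°C and wash again. Titrate both antibodies against the no-guide control, since these dilutions may not be optimal.
6. Dehydrate, air-dry and mount with DAPI. Confirm that green and red foci coincide.
7. For 25 to 50 nuclei per construct, calculate (green foci − green background) / (red foci − red background). Measure background inside the nucleus but outside the foci.
8. Inspect absolute brightness and background too, because the ratio can hide poor DNA binding.
9. Restain the samples, set the threshold using controls and recount. Touching centromeres can still merge, so confirm shortlisted plants with chromosome spreads.

The expected gain rests on narrow evidence from one plant repeat, and steps 7 and 8 check it in your material. Single-copy targets, live cells, longer linkers and totals between twelve and twenty-four tags remain untested.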